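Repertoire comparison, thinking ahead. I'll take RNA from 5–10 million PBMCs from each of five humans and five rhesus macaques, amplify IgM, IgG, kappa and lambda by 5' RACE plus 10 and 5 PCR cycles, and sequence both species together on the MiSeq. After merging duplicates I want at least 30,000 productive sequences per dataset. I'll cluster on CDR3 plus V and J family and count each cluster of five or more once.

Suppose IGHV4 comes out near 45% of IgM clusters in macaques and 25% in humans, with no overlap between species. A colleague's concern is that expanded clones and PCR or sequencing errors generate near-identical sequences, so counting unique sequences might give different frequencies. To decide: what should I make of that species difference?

Moving from 25% to 45% is about a 2.5-fold change in the odds of a cluster being IGHV4. An artefact would need to favour that family by this much more in macaques than in humans, consistently across individuals.

Clonal expansion and sequence errors do inflate counts of unique sequences, and need not do so equally in both species. However, clustering collapses most such variants and counts each lineage once. Occasional CDR3 errors may split a cluster, but they have little reason to favour IGHV4 in one species on a shared run. Counting unique sequences could give somewhat different frequencies because it gives more weight to expanded or heavily sampled clones, which would not undermine the cluster result.

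The five-member threshold deserves attention because it favours expanded or transcript-rich cells, and differences in depth or immune history could change which cells qualify. That selection need not cancel exactly. Nevertheless, it would have to be strongly tied to V family to create twenty percentage points in every animal. Matching depth and lowering the threshold in the existing data would show its contribution, which is probably modest.

The species also differ in primer targets and reference quality. With 5' RACE there are no V-specific primers, and a constant-region mismatch affects all V families together. An incomplete macaque reference can misassign genes or alleles, but rarely whole families. Length-dependent losses during read merging could skew families somewhat, though a 2.5-fold species-specific skew is unlikely with broadly similar amplicons.

The result should be read as a real species difference: IGHV4 is about 1.8 times as frequent among the sampled IgM lineages in these macaques as in these humans. That is compatible with the macaque's large IGHV4 gene family, although the experiment does not separate germline content from selection. The colleague's concern does not change the conclusion.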